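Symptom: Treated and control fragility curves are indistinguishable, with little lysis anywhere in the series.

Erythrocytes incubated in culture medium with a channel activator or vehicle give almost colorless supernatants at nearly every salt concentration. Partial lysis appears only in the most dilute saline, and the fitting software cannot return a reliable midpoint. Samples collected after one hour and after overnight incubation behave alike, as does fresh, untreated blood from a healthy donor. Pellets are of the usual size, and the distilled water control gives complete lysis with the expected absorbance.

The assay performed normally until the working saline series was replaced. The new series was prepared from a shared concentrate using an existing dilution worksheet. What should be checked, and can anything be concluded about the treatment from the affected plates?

The new saline series is almost certainly more concentrated than its labels say. Healthy fresh blood should begin to lyse near 0.50% NaCl, reach half lysis around 0.40 to 0.45%, and be almost fully lysed by 0.30%. Its failure here, with a normal water control, points to the solutions.

Check these possibilities in order:

1. The concentrate does not match the worksheet. Classic protocols use a stock equivalent to 10% NaCl, diluted to 1% before making the series. Substituting 5 M NaCl makes everything about threefold too strong, and skipping the intermediate dilution makes it tenfold too strong. Recalculate for the actual stock.
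2. The diluent was wrong. Using PBS or saline adds salt throughout, so remake the series with water.
3. The stock or worksheet contains an error. Look for a weighing mistake, swapped stock and water volumes, or confused units.

The quickest test is to measure the osmolality of the diluent and several working solutions. Expect about 290 mOsm/kg at 0.9%, 145 at 0.45% and 100 at 0.30%. A constant fold error implicates the stock or intermediate dilution, while an excess that grows toward the dilute end implicates the diluent. Conductivity against freshly made saline also works.

If the source remains unclear, bypass the concentrate and prepare a fresh buffered series at pH 7.4, equivalent to 0.1 to 0.9% NaCl, with 0.05% steps through the transition. Keep sample carryover near 1%, since medium adds salt, and validate with healthy blood first. Warn the other users if the shared stock is wrong.

Nothing can be concluded about the treatment from these plates, including that it had no effect. The series missed the range where the curves would separate, and relabeling the concentrations cannot recover a midpoint that was never bracketed. Repeat both time points with fresh incubations and matched vehicle controls, because overnight incubation itself changes fragility.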